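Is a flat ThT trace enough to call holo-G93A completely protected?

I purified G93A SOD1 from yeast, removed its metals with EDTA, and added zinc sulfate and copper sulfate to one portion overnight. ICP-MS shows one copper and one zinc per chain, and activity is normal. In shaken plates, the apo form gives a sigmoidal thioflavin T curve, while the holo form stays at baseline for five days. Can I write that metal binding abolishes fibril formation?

The detail that matters is the overnight exposure to copper salt. G93A retains the free cysteines at positions 6 and 111, and copper can catalyze irreversible cysteine oxidation that neither ICP-MS nor an activity assay detects. SOD1 prepared this way can stay flat even where protein metalated in cells aggregates, so you need a thiol count and a control for the reloading itself.

1. Set aside G93A as it came from the yeast. This is your essential reference because it bypasses reconstitution. Measure its metals, as the copper sites are often underfilled.

2. Label the as-isolated, apo and reloaded proteins at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. On SDS-PAGE, each labeled cysteine moves the band upward. Judge against the as-isolated lane, because buried cysteines may label incompletely. A variant lacking free cysteines serves as the negative control.

3. If labeling has dropped, look for +32 or +48 Da by intact mass spectrometry. Also reduce a sample, remove the reductant, and see whether labeling recovers.

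4. Shake as-isolated and reloaded protein side by side with a Teflon bead at 37 °C, either at pH 3 with 1 M guanidine or at pH 7 with 0.1 M TCEP. Expect lags of roughly 10 to 35 hours. Then strip some reloaded protein and test whether it aggregates again.

5. Attribute inhibition to the metals if thiols are preserved and stripping restores aggregation. Otherwise, use the as-isolated versus apo comparison and give the measured occupancy.

Metals probably do protect, and the link between oxidation and blocked aggregation is only correlational, since reloaded protein also tends to hold more copper. For now, write that fluorescence did not rise over five days and that you have not distinguished metal binding from modification during reconstitution.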